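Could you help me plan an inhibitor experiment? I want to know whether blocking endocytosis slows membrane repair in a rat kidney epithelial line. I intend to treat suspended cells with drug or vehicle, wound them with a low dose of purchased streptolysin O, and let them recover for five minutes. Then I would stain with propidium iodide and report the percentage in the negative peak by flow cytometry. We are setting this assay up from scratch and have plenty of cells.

Run several toxin doses and read each sample with two gates. In mouse fibroblasts, a gentle dose can leave a leaky line with a normal bright fraction even though its dim peak has moved right. A gate between the peaks counts those dye-containing cells as negative. Your epithelial cells may behave similarly, but even the fibroblast picture changes from lab to lab, so make the first run a check.

1. For both drug and vehicle, prepare 0, 50, 100, 200 and 300 ng/ml toxin. This range matters most, because a difference hidden at one dose can appear at another. Adjust it for your cells and each toxin batch.

2. Bind the toxin on ice for 5 minutes.

3. Warm the cells to 37 °C with calcium, giving one set 1 minute and another 5 minutes, and then return them to ice. The shorter recovery may expose a gap that the longer one misses.

4. Run calcium-free samples alongside, including a dose that leaves some cells unstained. These show whether the drug changes the initial wounding. If they or the zero-toxin baselines differ between treatments, match them before drawing conclusions about repair.

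5. Add propidium iodide to 50 μg/ml, wait 5 minutes, and collect at least 10,000 cells per tube.

6. Lay each histogram over its zero-toxin control. Look for a displaced dim peak and for cells between the peaks.

7. Score each file with a gate in the valley, and again with a gate at the upper edge of the zero-toxin population. If displaced cells are passing as negative, the second gate is the first remedy to try.

Repeat the run on separate days. If the readouts agree and the dim peaks sit on their controls, use the valley gate and five minutes. If the tighter gate or shorter recovery consistently shows a drug effect that those settings miss, build your assay around it.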